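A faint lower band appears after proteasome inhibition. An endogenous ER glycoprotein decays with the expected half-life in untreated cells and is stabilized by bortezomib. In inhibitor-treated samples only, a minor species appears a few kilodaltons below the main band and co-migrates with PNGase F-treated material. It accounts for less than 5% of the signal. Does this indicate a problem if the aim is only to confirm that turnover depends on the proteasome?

No, this is an expected result, and it supports your conclusion. The band is almost certainly protein that has been retrotranslocated from the ER and deglycosylated by the cytosolic N-glycanase NGLY1. That intermediate is normally destroyed too quickly to detect, so it appears only when the proteasome is blocked. It is also normal for it to be a small fraction, because extraction and degradation are often coupled and most of the stabilized protein remains glycosylated in the ER.

A little newly made protein that escaped translocation or glycosylation could run at a similar position, but at under 5% of the signal, its origin does not affect your interpretation. Stabilization of the main band by bortezomib is the evidence you need, and no further experiment on the lower band is required.

Quantify both bands together, using the same size box in every lane, and state that you did so. Keep the lower band in the cropped figure, mark it, and describe it as a species that co-migrates with PNGase F-treated protein, consistent with a deglycosylated ERAD intermediate.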